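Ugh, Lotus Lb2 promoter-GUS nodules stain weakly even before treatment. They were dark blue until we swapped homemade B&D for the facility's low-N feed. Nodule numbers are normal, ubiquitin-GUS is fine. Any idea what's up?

My bet is that the facility's "low-N" feed contains more nitrogen than your B&D did. Lotus leghemoglobin expression is sensitive to nitrate, so even 0.5 mM, which still allows normal nodule numbers, can turn Lb2 down. Your normal ubiquitin-GUS makes a staining problem unlikely.

Get the full recipe and the actual dilution, then consider these in order.

1. There may be nitrogen in the feed. Count ammonium and urea as well as nitrate, and aim for none, since effective nodules supply the plant. A horticultural feed can be called low at 50 ppm N, which is about 3.6 mM, while 0.5 mM is only 7 ppm. Test the delivered solution and the pot drainage with nitrate strips, since dosing errors and evaporation can raise the level.
2. Another nutrient or the pH may be limiting nodule function. Iron is the first suspect, especially if young leaves are yellow, followed by phosphorus and molybdenum. Restore anything lacking to B&D levels and adjust the pH to about 6.8.
3. The nodules may be developing more slowly on the new feed. If they are small and only just turning pink, stain again a week later.

How much continuous low nitrate weakens GUS staining is uncertain, so grow sibling plants on homemade nitrogen-free B&D, facility feed, and B&D with nitrogen matched to the facility's. Flush the pots well, allow one to two weeks, and stain nodules of similar size together for the same time. If both the facility feed and the supplemented B&D give weak staining, nitrogen explains it. If only the facility feed does, look at the other nutrients and pH.

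Meanwhile, slice a few fresh nodules today. Pale or greenish interiors suggest that leghemoglobin really is down, though pink ones don't exclude it because the protein outlasts the transcript.

For the real experiment, grow fresh plants on nitrogen-free B&D from inoculation, kept off the facility's watering line, and treat any low nitrate dose as a separate treatment. Staining longer would only disguise a baseline that is already repressed.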